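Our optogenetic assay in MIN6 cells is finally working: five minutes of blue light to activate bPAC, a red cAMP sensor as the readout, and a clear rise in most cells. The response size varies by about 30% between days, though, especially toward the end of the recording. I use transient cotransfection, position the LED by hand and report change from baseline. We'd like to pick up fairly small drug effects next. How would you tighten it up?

I'd fix the LED in a rigid holder first, since hand positioning changes the light dose. Check power at the sample daily, and choose a roughly half-maximal dose so saturation doesn't hide drug effects.

Next comes variable expression. Put bPAC and the sensor on one plasmid, keep the time since transfection constant, and make a stable line if scatter persists. The late variation could also be bleaching or temperature drift, so hold cells at 37°C and run a sensor-only dish, which also reveals blue light artifacts.

Most importantly, interleave vehicle and drug dishes each day, normalize to that day's vehicle, and treat days as replicates. Finish recordings with 10 µM forskolin plus 100 µM IBMX. If that maximum is steady while light responses vary, suspect illumination or bPAC expression.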